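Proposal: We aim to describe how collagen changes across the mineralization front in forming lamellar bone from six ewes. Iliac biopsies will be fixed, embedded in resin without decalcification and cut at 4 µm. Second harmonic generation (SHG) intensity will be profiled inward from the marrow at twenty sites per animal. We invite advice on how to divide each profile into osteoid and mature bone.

Review: These profiles record one component, collagen, but must be divided by the presence of another, mineral. When a boundary is inferred from a signal that does not measure it, the investigator's expectations end up drawing the line. That is especially risky if the signal depends on arrangement and surroundings as well as quantity.

The natural expectation is that densely fibrillar bone will be brightest, so that the front lies where SHG rises. The available evidence, though thin, says otherwise. Deep osteoid forms a brighter band, roughly 8 µm wide, against the mineralized surface. Calling it bone would push the front outward by that width and credit the strongest signal to the wrong tissue.

The applicants should expect deep osteoid to exceed mature bone in SHG while containing far fewer fibrils. Its molecules appear to be ordered already, and mineral may weaken the signal from bone. They should image unstained sections with both regions in frame, setting the gain on the osteoid, and then map mineral on each of those very sections by backscattered electron imaging. Consecutive sections differ too much for so narrow a band. The images should be registered on osteocyte lacunae, since osteoid can be invisible in backscatter and the outer edges need not correspond. Each profile can then be divided by its mineral content, with the bordering band that has SHG but little or no mineral provisionally labelled deep osteoid.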